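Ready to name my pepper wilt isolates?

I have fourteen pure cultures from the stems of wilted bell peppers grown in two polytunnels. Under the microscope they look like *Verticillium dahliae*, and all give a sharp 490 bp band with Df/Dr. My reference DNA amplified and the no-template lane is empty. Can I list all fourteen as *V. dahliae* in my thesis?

**Best answer:** Only provisionally. *Gibellulopsis nigrescens* also lives on pepper, resembles your fungus and can produce that very band. Df/Dr can pick up *V. isaacii* and *V. longisporum* too, and neither of your controls would warn you.

Get ITS1/ITS4 sequences for all fourteen and place them in a bootstrapped tree alongside trusted references for the ten *Verticillium* species and *G. nigrescens*. Where a clean read contradicts the gel, believe the read. Name those clustering with *V. dahliae* once a negative A1f/A1r PCR, with a successful positive control, has ruled out *V. longisporum*.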